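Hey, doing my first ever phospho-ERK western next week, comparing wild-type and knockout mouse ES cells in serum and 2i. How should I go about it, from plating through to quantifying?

Plan on four conditions (each genotype in each medium), repeated on three separate days. Adapt cells to 2i for at least three passages if possible, so start now. Plate about 200,000 cells per gelatin-coated six-well plate well and harvest two days later. Feed everything at the same interval before lysis, say four hours, because fresh serum spikes phospho-ERK. For controls, give spare serum wells 1 µM PD0325901 for an hour or 100 nM PMA for 15 minutes.

Expect 2i lanes to be nearly blank at four hours, since the medium contains a MEK inhibitor. To compare genotypes there, add wells with that inhibitor washed out for 30 to 60 minutes. The CHIR99021 in 2i can bring phospho-ERK back from about eight hours after feeding. This varies between labs, so check a 24-hour well before concluding that ERK stays off between feeds.

Harvest quickly on ice. Rinse with cold PBS, gently because 2i colonies lift easily, and scrape into 100 to 150 µl RIPA with fresh protease and phosphatase inhibitors. Leave for 15 minutes, spin at 14,000 g for 10 minutes at 4 °C, and measure the supernatant by BCA. Heat in reducing sample buffer at 95 °C for five minutes.

Run 15 to 20 µg per lane on a 10% gel, keeping each replicate together. Transfer, image a total protein stain, and block for an hour in 5% BSA in TBST. Incubate overnight at 4 °C with anti-phospho-ERK1/2, typically at 1:1,000. Wash three times, add secondary for an hour, and wash again. Two-colour fluorescence with rabbit phospho-ERK and mouse total ERK antibodies is easiest. With chemiluminescence, probe phospho-ERK first and strip, or run duplicate gels.

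You should see bands at 42 and 44 kDa. Using unsaturated images, measure both together in Fiji, subtract background, and divide phospho-ERK by total ERK. Express values relative to wild-type serum on the same blot and plot every replicate. Check total ERK against the protein stain too, in case your knockout changes it. If even the PMA lane is blank but total ERK looks fine, suspect the phospho-antibody or phosphatase inhibitors.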